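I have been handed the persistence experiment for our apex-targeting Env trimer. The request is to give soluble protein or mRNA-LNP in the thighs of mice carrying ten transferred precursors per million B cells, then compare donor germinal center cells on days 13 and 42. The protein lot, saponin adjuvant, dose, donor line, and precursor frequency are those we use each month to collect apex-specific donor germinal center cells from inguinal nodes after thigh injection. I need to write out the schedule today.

A hasty report could call a protein inactive when it had only been given by an unfavorable route. That is a risk with soluble apex trimer in Sigma adjuvant, which can barely recruit rare precursors from muscle despite working intraperitoneally. With that mixture, or an untried one, I would want an intraperitoneal arm with a spleen readout.

Our monthly collections answer the concern, though. This very preparation already primes these cells, at this frequency, from the thigh. They are apex-specific donor cells, so I am not relying on host germinal centers as evidence. An extra route would spend mice on a settled question, and I will run the experiment as requested.

1. I will transfer the cells and assign recipients to a format and a harvest day, setting aside spare mice to confirm the frequency in the spleen.
2. After 24 hours, I will inject the protein group in the thighs with our usual preparation, leaving its dose and mixing unchanged.
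3. In the same session, I will give the other group 10 μg of mRNA-LNP in 100 μL total across the thighs, observing our approved volume limits.
4. I will collect inguinal nodes and serum from one cohort on day 13 and from the other on day 42.
5. I will gate germinal center B cells, record the percentage that are donor-derived, and confirm specificity with trimer and epitope-knockout probes.
6. I will measure epitope-specific serum IgG as a second view of the response.

For persistence, I will read each format's late value alongside its early one, so that a smaller start is not mistaken for a faster decline. My conclusion will be about the two regimens as given, because effective antigen dose and presentation still differ even with a shared injection site.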